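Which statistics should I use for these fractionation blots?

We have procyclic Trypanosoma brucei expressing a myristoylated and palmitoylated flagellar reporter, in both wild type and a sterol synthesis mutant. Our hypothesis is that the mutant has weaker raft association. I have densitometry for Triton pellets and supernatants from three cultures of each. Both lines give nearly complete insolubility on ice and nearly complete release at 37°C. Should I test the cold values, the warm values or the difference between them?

Best answer: Detergent solubility levels off at both ends of the temperature range. Strongly and weakly associated proteins can both sit at the ceiling on ice and at the floor at 37°C. All three of your proposed tests therefore lean toward finding nothing, whatever the mutation does.

What you need is a measurement near the transition.

1. Scan a few temperatures with wild type alone and select the one at which a soluble band begins to appear. Centre the scan on 20°C, but trust your scan, since support for that figure is slim.
2. Treat both lines with 1% Triton X-100 for 10 minutes at that setting. Use a regulated block, because a drifting bench temperature can shift the answer.
3. Keep the cold and warm tubes as checks, along with cytosolic GFP cells, whose signal should always be soluble.
4. Subtract background, divide pellet by supernatant, and run Welch's t-test on the intermediate ratios from three or more biological replicates.

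If only those ratios fall in the mutant, association is reduced but still present. Confirm by imaging that the reporter still reaches the membrane.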